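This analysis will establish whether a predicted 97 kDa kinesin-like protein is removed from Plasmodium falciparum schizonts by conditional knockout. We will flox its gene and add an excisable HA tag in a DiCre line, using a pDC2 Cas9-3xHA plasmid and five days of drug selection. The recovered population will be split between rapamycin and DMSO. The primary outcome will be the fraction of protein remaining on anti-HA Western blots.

Every blot will carry both treatments, the untransfected parent, and schizonts whose only HA-tagged protein is the same Cas9. This last control is required because Cas9 expression can outlast selection, producing bands at about 168 and 95 kDa. The parent has neither, so on its own it would let us score the smaller band as surviving target.

We will image the entire membrane and require a 168 kDa band in the Cas9 control. Excision will be confirmed by PCR. A band will count as the target only if it is missing from both controls and lost on excision.

The fraction remaining will be the loading-normalised target signal with rapamycin divided by that with DMSO. Both Cas9 bands will be excluded, since including them would make a complete knockout look partial.

Before measuring, we will inspect the separation near 95 kDa. If the bands are distinct, we will quantify that blot. If they merge, we will try a longer run, and move to a target-specific antibody if they still overlap.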